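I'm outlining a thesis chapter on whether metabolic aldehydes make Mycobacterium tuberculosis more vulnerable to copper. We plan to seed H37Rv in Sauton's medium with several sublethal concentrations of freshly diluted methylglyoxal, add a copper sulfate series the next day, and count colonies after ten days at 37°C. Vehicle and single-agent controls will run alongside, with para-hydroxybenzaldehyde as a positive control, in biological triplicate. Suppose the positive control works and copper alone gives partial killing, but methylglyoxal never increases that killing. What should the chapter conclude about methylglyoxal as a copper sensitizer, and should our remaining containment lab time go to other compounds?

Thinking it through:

Partial killing by copper alone leaves room to detect sensitization, and a working positive control shows that the medium and colony counts can reveal it. Several doses in triplicate make a chance miss unlikely, while fresh dilution limits deterioration before dosing. What remains uncertain is whether methylglyoxal is still present when copper arrives a day later.

Methylglyoxal is a reactive dicarbonyl, and Sauton's medium contains abundant asparagine, whose amino group offers a reaction partner throughout that day at 37°C. Whatever enters the cells can react with thiols and proteins or be enzymatically detoxified. Sublethal doses are especially likely to be ones the cells can clear. Some damage may persist, but a temporary effect on thiols or copper defences could have faded before the challenge. Ten further days of incubation would not restore the missing overlap.

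Para-hydroxybenzaldehyde does not control for this. It is a much less electrophilic aromatic aldehyde and is likely to persist longer in the medium, so it could succeed on a schedule that fails for methylglyoxal. A single pulse also poorly represents a metabolite that cells generate continuously. The actual rate of loss cannot be inferred from these details, but depletion is plausible enough that the negative result would not distinguish an inactive compound from an absent one.

The chapter should conclude only that one methylglyoxal dose given a day earlier did not increase copper killing under these conditions. Before moving to other compounds, spend one further experiment adding methylglyoxal and copper together, with the delayed schedule and the same controls alongside. Measure free methylglyoxal over that first day as well, starting with sterile medium, which needs no containment time. If killing is still unchanged when the exposures overlap, sensitization at these doses becomes unlikely and the remaining time should go elsewhere.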